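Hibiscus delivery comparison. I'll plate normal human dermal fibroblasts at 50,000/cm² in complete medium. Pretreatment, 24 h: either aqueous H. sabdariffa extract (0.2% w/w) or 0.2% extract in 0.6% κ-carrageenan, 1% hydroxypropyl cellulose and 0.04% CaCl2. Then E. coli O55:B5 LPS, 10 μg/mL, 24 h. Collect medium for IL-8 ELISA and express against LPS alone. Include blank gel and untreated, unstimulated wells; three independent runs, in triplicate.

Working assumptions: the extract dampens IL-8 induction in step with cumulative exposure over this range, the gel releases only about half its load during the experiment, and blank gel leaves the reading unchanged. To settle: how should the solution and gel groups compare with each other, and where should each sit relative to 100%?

Let's imagine we get a tidy IL-8 reduction, with normal controls, and it proves misleading. Working backwards, we find that no control counts living cells in the extract wells. Could cell loss explain it? A 30% reduction would need roughly that fraction of cells lost or disabled. Dense dermal fibroblasts in complete medium generally tolerate this LPS exposure, and every stimulated group shares it, so the extract would have to do the damage.

Acidity is its most obvious route. However, 0.2% is about 2 mg/mL, contributing roughly a few millimolar organic acid against tens of millimolar bicarbonate in typical medium. We'd expect a modest pH shift after equilibration, with substantial killing unlikely. A pH reading and an endpoint cell count would cover both points.

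With blank gel inactive and suppression tracking cumulative exposure, we should find the solution lowest, the gel intermediate, and both below the 100% set by LPS alone. The gel should give at most about half the solution's suppression, and probably less because its dose arrives gradually. For illustration, if the solution reads 60%, we'd expect roughly 80% with early release or 90% with steady release. That weaker effect would reflect lower delivered exposure.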